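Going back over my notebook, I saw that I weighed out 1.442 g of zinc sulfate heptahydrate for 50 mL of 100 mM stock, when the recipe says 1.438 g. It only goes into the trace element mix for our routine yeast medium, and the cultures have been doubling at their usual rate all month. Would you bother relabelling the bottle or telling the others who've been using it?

No, I wouldn't do either. The extra 4 mg is about 0.3%, which makes your stock 100.3 mM. That's comparable to the uncertainty in making up 50 mL and smaller than the usual error in pipetting it into the trace element mix. Yeast also grow happily over a far wider range of zinc concentrations, so nobody's cultures will have been affected.

The 100 mM label is still fair, and your notebook already records the actual mass. Keep using the bottle, and next time, anything within about 1% of the target (roughly 1.424 to 1.452 g) is plenty close enough.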